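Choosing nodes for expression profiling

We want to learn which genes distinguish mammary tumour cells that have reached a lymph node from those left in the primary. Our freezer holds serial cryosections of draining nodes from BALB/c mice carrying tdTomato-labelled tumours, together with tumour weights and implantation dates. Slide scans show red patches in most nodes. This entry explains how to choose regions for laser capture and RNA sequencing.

Most people would start by capturing every red, CD45-negative cluster. Those clusters include follicular dendritic cells (FDCs), which lack CD45 and collect tumour-derived tdTomato even in nodes without metastasis. Your "metastasis signature" could then describe B-cell follicles.

1. Choose mice with similar primary weights, so that tumour size does not confound the comparison.
2. Stain guide sections from at least three separated levels for CD21/35 and IgD, with DAPI. IgD outlines follicles, and CD21/35 reveals their FDCs.
3. Reject red meshwork that follows CD21/35-bright networks. This step matters most, because FDCs can supply much of a node's fluorescence.
4. Stain neighbouring sections for CD169 and LYVE-1 to identify macrophages and lymphatics. Reject red specks inside macrophages, which are ingested material.
5. On coded slides, mark only intact, nucleated, tdTomato-filled cells lacking these markers. Take confocal z-stacks near follicles, where signals overlap.
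6. Keep podoplanin-positive candidates, because metastatic cells can express it.

The evidence comes from one mammary model, so inspect your own CD21/35 overlays before paying for libraries.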